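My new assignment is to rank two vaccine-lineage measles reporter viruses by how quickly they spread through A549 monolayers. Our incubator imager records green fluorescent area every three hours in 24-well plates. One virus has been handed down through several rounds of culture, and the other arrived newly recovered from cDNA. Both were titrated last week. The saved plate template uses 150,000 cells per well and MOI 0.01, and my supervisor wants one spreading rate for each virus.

The camera will record multicycle growth, so whatever distorts a titer curve can distort this one. The handed-down stock may have accumulated defective genomes that hinder intact virus without registering in the titer. Matching infectious units leaves that burden unmatched, and the template's dose may deliver enough to reverse my ranking.

I will redraw the plate with MOIs of 0.001, 0.01 and 0.1, or 150, 1,500 and 15,000 infectious units, in three wells per virus and dose. The ranking will rest primarily on 0.001. Every well there must develop foci, or both viruses move up about threefold.

Then I will compare log fluorescent area before saturation, with a virus-by-dose term and well as a random effect. Adding virus ought to advance the curve. If the older virus instead stalls at larger inputs while keeping pace at the smallest, I will record probable stock interference and request a separate lot to retest at both ends.

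No dose is established as clean for every stock. I will also titrate some wells, since fluorescence is an indirect readout.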